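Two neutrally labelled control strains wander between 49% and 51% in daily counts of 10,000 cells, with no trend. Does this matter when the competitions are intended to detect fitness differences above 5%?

No, that is what counting noise looks like. With 10,000 cells at 50%, the standard error is 0.5 percentage points, so about 95% of readings should fall between 49% and 51%.

A 5% advantage per generation would take a strain from 50% to about 62% in ten generations, far beyond that scatter. Go ahead with the competitions, and estimate fitness from the slope of the log ratio of the strains against generations.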